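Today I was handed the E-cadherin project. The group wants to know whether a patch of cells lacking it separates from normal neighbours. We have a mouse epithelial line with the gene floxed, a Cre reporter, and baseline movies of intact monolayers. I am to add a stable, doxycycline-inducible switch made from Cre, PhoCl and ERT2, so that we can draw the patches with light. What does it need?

The standard move would be to flank Cre with PhoCl and ERT2, but that can photoconvert without recombining. I could mistake an undeleted patch for a knockout with no phenotype.

I will build Cre-PhoCl-ERT2-linker-ERT2 instead, using complete Cre with a bare N-terminus, so one cut drops both anchors. Leak could still delete the gene in neighbours, so I will try only 2-10 nM doxycycline for 24 hours and illuminate right after washout. The design has had little testing, so I must verify deletion inside and outside the patches.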